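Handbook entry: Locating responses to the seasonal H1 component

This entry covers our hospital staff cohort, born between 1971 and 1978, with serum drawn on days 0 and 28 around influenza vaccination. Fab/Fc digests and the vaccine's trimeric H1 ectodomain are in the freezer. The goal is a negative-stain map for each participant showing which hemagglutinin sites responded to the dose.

The natural first attempt is to image both digests on vaccine H1 alone. That can undercount, because antibodies recalled through avidity may bind too weakly as Fabs to survive purification.

1. Also express H1 trimers from about 1983 and 1999. Recalled Fabs may hold better to strains these staff met earlier.
2. Pair both days with all three antigens in six separate tubes. Strains are indistinguishable in stain, and day 0 reveals what was already there.
3. Incubate about 500 µg of digest with 10 µg of trimer for 16–20 hours at room temperature. Run size exclusion and stain promptly at about 20 µg/mL, matching delays because complexes keep dissociating.
4. Collect 100,000–400,000 particles per complex, and classify in three dimensions to resolve neighboring sites.
5. Compare days within each antigen, and count a site that rises on any of them. Occupancy partly reflects affinity, so it is not a titer.
6. Verify gains confined to older H1 by competition on paired sera, since the frequency of misses within a subtype is unknown.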